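Can a helper spoil a reaction while doing its own job properly? Chemists coupling a thiourea to a secondary amine need a base. Tetramethylpiperidine serves, but it also attacks the reactive intermediate that the amine needs, so the yield falls. A base that cannot form a stable adduct improves it. Whenever two ingredients draw on one limited stock, what one takes is lost to the other.

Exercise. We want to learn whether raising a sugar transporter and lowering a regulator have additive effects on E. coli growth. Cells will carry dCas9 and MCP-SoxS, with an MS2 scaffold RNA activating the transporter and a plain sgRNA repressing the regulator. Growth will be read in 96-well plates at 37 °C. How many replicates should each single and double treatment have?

Solution. Only the double treatment makes two guides share a protein. Here dCas9 corresponds to the intermediate, the activating guide to the amine, and the sgRNA to the base. Plain sgRNA can largely suppress activation, probably by capturing dCas9 more effectively. Replication would then lend confidence to a false genetic interaction.

Unlike the base, this competitor must bind the shared stock to work, so even the contest. Put both guides on the b2 MS2 scaffold, which still represses downstream of a promoter despite recruiting SoxS. Labs differ on this interference, so confirm knockdown and check that a targetless second guide leaves transporter expression unchanged. Then set replicate numbers from the corrected strains' variance.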